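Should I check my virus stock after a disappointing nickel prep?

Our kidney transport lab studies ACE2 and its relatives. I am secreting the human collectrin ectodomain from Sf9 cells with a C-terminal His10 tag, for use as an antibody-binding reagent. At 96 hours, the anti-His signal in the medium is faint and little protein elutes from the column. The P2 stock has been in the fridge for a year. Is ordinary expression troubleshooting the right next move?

Yes, start with the virus. A faint His signal can be misleading with the full ACE2 ectodomain, because that protein is a carboxypeptidase and can clip off its own C-terminal tag after being secreted perfectly well. You are making collectrin, however. It resembles the neck and membrane region of ACE2 but has no peptidase domain. There is no active site to block, and adding EDTA to the culture would only burden the cells.

Titer the stock or amplify a fresh one, since infectivity can decline in storage. Confirm that the signal peptide, insert and tag are in frame. Then infect small cultures of healthy cells at 2 million/mL with several virus doses, and sample at 48, 72 and 96 hours.

Blot both pellets and medium, including a known His-tagged protein as a detection control. Little signal in either fraction suggests weak infection or expression. Signal mainly in the pellet suggests a folding or secretion problem. Scale up whichever condition releases the most protein, and purify it on nickel as usual.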